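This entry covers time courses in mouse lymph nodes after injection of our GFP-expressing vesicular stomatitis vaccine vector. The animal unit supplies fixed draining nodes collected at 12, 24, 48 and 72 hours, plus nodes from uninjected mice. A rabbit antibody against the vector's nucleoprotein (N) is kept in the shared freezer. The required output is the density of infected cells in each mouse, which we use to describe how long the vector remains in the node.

Compare N with GFP across the series before choosing a marker. In fox tonsils, rabies vaccine N accumulates after the first day while some infected cells lack GFP, so requiring green undercounts late samples. That evidence is limited and qualitative, and our vector needs its own check.

1. Cut slices about 150 µm thick at systematic intervals, keeping the node's edge intact, because infection can be patchy and superficial.
2. Stain with anti-N, an Alexa 568 secondary and Hoechst to separate antigen from reporter. Verify that any clearing treatment preserves GFP.
3. Find foci in tiled N overviews. Searching by GFP would exclude the very cells you are checking for.
4. Collect sequential stacks at 405, 488 and 561 nm to limit bleed-through, resolving cytoplasmic detail.
5. Count nucleated cells with cytoplasmic N above a threshold from uninjected and secondary-only controls. Ignore GFP at this stage, because a double-positive rule inherits any reporter loss.
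6. Now score GFP, and tabulate double-positive, N-only and GFP-only cells per mouse and time, so that disagreement stays visible.
7. Inspect discordant cells. Look for cytoplasmic inclusions in N-only cells, and flag debris or purely phagosomal signal, since macrophages collect antigen. Check GFP-only cells for autofluorescence and poor antibody penetration.
8. Divide double-positive plus N-only cells by the total surveyed volume. Include empty regions to avoid inflating density.
9. Calculate f = N-only / (N-only + double-positive) at each time, because requiring GFP retains only 1 − f of N-positive cells. Plot f with both markers' densities.
10. If f rises, define infection by N and keep GFP as an attribute, since fading green with steady N suggests reporter loss. If the markers agree throughout, either will serve. Obtain independent evidence before claiming productive infection, because antigen can persist.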